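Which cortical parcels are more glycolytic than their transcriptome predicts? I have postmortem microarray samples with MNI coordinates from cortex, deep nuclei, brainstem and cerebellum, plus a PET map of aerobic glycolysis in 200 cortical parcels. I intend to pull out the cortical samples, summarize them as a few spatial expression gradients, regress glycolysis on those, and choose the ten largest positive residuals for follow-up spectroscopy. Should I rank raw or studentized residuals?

Use studentized residuals, but change the gradients first, because whatever they miss ends up in your shortlist. Cortex is fairly uniform in expression, and contrasts with other structures help reveal its axes. Fit partial least squares from expression to standardized (|x|, y, z) using every brain sample, without normalizing structures separately. Then project only the cortical scores onto your parcels and regress glycolysis on about three components together. This can explain glycolysis better, though support comes from one atlas. Run your original version too, and compare both R² and the shortlists.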